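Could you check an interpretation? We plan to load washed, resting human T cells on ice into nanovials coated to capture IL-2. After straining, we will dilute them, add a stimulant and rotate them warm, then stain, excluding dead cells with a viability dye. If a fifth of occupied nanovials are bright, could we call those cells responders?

Dead cells binding the stain would be most people's worry, but your dye removes them from the count.

The plan also crowds cells among ready capture surfaces, where one cell's product can be credited to another. Plasma cells do this because they arrive already secreting. Even on ice, they need about 25 µg/mL soluble anti-IgG beforehand, washed out before a warm capture of about 30 minutes.

Contamination during loading requires something to be released during loading. Your resting cells start making IL-2 only after stimulation, by which time the crowded step is over and the free cells are gone. Load without blocker, gate against your usual unstimulated sample, and conclude that about a fifth of the captured live cells responded.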